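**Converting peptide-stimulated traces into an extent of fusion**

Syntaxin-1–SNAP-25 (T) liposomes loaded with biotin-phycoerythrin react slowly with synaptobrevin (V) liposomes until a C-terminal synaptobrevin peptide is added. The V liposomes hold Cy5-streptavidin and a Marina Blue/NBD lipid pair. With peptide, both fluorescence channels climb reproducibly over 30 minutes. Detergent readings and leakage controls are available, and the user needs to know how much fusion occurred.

**Check first.** Dividing by the detergent reading is not enough. Peptide-stimulated signals can be strong with this probe arrangement and much weaker with the opposite one, even when repeats agree and leakage is excluded.

**Action.**

1. Make T liposomes with both lipid dyes and Cy5-streptavidin, and V liposomes with biotin-phycoerythrin. Keep the original probe amounts.
2. Verify that corresponding batches match in size, lipid concentration, protein incorporation and probe spectra with and without detergent. A poor batch could mimic a labeling effect.
3. Measure the original and reversed pairs side by side, with and without peptide, using independent preparations. Keep 5 µM unlabeled streptavidin outside, except during the content detergent calibration.

**Reading the outcome.** Report the two arrangements individually. A gap larger than the variation between preparations means that neither amplitude measures the extent of fusion, and averaging does not help. Dye transfer without fusion and repeated fusion by a few V liposomes are possible but unproven causes. Agreement supports fusion, provided that content mixing is present and the signals are calibrated.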